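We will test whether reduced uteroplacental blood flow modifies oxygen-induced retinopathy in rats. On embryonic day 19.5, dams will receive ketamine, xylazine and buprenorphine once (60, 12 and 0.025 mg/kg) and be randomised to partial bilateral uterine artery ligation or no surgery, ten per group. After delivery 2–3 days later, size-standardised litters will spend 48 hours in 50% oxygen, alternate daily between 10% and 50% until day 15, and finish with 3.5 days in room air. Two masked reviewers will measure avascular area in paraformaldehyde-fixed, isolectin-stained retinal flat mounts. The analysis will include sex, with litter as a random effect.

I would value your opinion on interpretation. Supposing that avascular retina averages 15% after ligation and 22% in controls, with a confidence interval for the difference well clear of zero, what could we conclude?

Let's draw the two arms and mark what differs between them. Both receive ketamine, xylazine and buprenorphine, both rear standardised litters, and both go through the same oxygen cycles. Only one has the abdomen opened and the arteries narrowed.

We might first worry about the drugs, since they cross the placenta and xylazine can briefly reduce uterine perfusion. Could they have pushed the controls up to 22%? Every dam gets the same dose, so a simple baseline shift cancels. To create the gap, one exposure about three weeks before retinal collection would have to act very differently in the two arms, and we have little reason to expect an interaction that large.

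Next we circle the laparotomy, which doesn't cancel. Pain, inflammation, uterine handling and reduced feeding could affect the fetuses or early nursing. These brief insults would need to produce most of a seven-point difference to displace our explanation, whereas the arterial restriction acts directly on fetal supply until delivery. Reduced flow is the likelier driver, although we would need sham-operated dams to separate the two.

Then we ask which pups reach the microscope. If ligation kills the weakest fetuses, or we preferentially keep large pups, we could select for resistant retinas. As a rough illustration, removing a fifth of the pups would lower the mean from 22% to 15% only if those pups would have averaged 50% avascular area. That is extreme, so modest losses with random culling are unlikely to explain it.

We can conclude that the ligation procedure reduced avascular retina at day 18.5 by seven percentage points, about a third, in surviving pups exposed to this oxygen regimen. That supports a protective effect of reduced uteroplacental flow on this endpoint. It leaves open whether vessels were less suppressed during cycling or regrew faster in air, and whether neovascularisation also fell.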